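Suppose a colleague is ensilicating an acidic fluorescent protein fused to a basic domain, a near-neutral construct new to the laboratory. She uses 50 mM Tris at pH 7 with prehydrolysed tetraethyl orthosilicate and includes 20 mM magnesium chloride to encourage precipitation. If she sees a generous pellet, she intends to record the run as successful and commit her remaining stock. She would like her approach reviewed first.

Calling that pellet a success could mistake silica for captured protein. With an acidic antigen fused to a basic domain, Tris can give essentially no filterable powder, and magnesium increases precipitate while leaving most protein behind. That fusion is captured almost entirely in 50 mM glycine at pH 7.4.

Her construct may share the problem. She should run duplicate 1 mL reactions in plain Tris and in glycine, spin and wash the solids, and assay both liquids for protein. If Tris leaves substantial protein behind and glycine captures it, she should switch to glycine.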